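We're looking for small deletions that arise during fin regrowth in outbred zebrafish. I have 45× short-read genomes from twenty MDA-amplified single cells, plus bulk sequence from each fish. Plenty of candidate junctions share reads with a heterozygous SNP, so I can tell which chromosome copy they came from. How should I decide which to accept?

Accept up to one reference-looking read on the deleted copy, with at least two deletion reads there and none on its homolog. Junction reads sometimes get mismapped or mis-clipped, so requiring unanimity sacrifices nearly a third of true deletions.

That allowance admits more chimeras, so calibrate every cell. Divide candidates with c supporting reads by positions with c phaseable reads, and fit k1 + k2·exp(−k3(c−2)) with nonnegative parameters. Use the lowest cutoff from which the exponential contributes under 10% of the summed rate. Confirm the allowance on your fishes' inherited heterozygous deletions.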